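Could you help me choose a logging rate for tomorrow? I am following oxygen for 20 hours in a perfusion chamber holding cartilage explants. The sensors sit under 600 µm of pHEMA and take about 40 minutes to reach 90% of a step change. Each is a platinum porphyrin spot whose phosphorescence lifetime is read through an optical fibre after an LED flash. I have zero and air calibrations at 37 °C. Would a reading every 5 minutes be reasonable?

Yes, that schedule is reasonable. Thick pHEMA calls for rationing readings when it covers a platinum electrode that is repeatedly pulsed to reduce oxygen. In that arrangement, the current can grow with the number of pulses and imitate an oxygen increase. Your spots are read optically, so no electrode is reducing oxygen beneath the gel, and that reason for sparse sampling does not apply.

Set up the run in the ordinary way.

1. Let the chamber and coating equilibrate at 37 °C until the lifetime is steady.
2. Log every 5 minutes. This gives about eight points across the response time, which is enough to follow what the coating lets through.
3. Use the lowest LED intensity that gives a clean signal, as you would with any luminescent dye.
4. Convert lifetimes to oxygen with your two calibration points and the manufacturer's Stern–Volmer model.
5. Repeat the air reading at the end as a routine check.

Report the response time with your trace, since events lasting only a few minutes will be smoothed out.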